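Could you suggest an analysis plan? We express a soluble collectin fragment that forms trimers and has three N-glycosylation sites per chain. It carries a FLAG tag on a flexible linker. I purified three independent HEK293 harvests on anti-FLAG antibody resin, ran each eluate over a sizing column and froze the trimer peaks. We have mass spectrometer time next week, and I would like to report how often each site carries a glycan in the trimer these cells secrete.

The usual approach is to digest the purified protein and let its occupancy stand for all secreted trimer. That can fail when the capture antibody recognizes a particular fold or glycan, because it selects a subpopulation whose occupancy may be 20 percentage points or more too high, even far from the epitope. Your antibody binds a short linear tag on a flexible linker, so capture does not depend on the collectin's folding or glycans. You have already done tag capture and size exclusion, and you can go ahead with the frozen samples.

1. Run a little of each sample on a native gel to confirm that it is still trimeric. This establishes size, though it does not prove native folding.
2. Denature, reduce and alkylate the samples. Digest them with proteases chosen to put each site on its own peptide, keeping the three harvests separate.
3. Inactivate the proteases, dry the peptides and treat them with PNGase F in oxygen-18 water. A formerly glycosylated site gains about 3 Da relative to an empty one. Include a control without PNGase F to reveal spontaneous deamidation.
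4. Analyze all the digests with the same LC-MS/MS settings. Confirm the site assignments from fragment spectra, and integrate both forms of each peptide, allowing for isotope overlap.
5. Calculate occupancy as G/(G + U), where G is the signal from the formerly glycosylated peptide and U is the signal from the unglycosylated one.
6. Report the mean and range across harvests for each site, and state that the material came from FLAG capture followed by size exclusion.

These values are your estimates for secreted trimer. They do not cover chains degraded inside the cell, but your question does not require that. You have no need for a second purification route or a correction.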